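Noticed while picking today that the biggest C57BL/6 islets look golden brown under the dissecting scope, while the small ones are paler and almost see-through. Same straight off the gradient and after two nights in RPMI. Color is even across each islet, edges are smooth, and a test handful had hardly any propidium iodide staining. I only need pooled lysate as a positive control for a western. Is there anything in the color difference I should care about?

No, that is how healthy mouse islets look. They are packed with insulin granules that scatter light, so a thick islet appears golden brown while a small one lets most of the light through. The warning sign in large islets is a distinct dark center that develops in culture and takes up propidium iodide, which your even color and staining argue against.

Pool all sizes for your lysate. Wash them twice in cold PBS first, so that serum proteins from the medium don't inflate your protein reading.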